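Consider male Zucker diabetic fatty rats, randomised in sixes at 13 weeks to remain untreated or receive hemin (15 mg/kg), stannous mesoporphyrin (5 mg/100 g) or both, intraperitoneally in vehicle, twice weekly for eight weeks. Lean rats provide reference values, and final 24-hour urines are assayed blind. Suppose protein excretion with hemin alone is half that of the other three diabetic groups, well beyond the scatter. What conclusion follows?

Your untreated rats received no injections, so it is fair to ask whether the vehicle or sixteen rounds of handling could have altered feeding, glucose or kidney function. To explain the result, those effects would have to halve protein excretion. Yet the mesoporphyrin and combination groups were also injected with vehicle on that schedule, and both match the untreated animals. A vehicle benefit would need to be cancelled almost exactly by the inhibitor in both groups, which is a strained explanation.

A related possibility is that stannous mesoporphyrin, at what amounts to 50 mg/kg, injures the kidney and simply masks hemin's benefit. Injury large enough to double excretion in the combination group should also show with the inhibitor alone, and it does not. The pattern fits the known pharmacology much better: hemin induces heme oxygenase-1, and the mesoporphyrin blocks heme oxygenase activity.

You can conclude that hemin roughly halves proteinuria in these diabetic rats relative to no treatment, and that the benefit most likely requires heme oxygenase activity, since the inhibitor abolishes it. The lean values will show how much of the excess excretion remains. The result does not identify the isoform or product responsible, or say whether the protection acts directly in the kidney or through better glucose control or blood pressure, but the lack of a vehicle-only group does not undermine it.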